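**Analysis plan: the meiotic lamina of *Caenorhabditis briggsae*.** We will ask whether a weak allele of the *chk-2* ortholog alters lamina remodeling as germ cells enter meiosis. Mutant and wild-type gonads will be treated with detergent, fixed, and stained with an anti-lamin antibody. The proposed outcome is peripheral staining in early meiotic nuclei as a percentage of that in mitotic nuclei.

Add the rim-to-interior ratio in unextracted, stained gonads as a second main outcome. Extraction misses some partial phosphorylation defects in GFP-lamin *C. elegans*, although the ratio's benefit is unconfirmed in antibody-stained *C. briggsae*.

Using coded single confocal planes from about five gonads per genotype, we will divide rim by interior intensity after background subtraction. Each gonad will contribute its transition-zone mean divided by its mitotic mean. Provided wild type shows a decrease, we will compare genotypes directly, adding gonads if intervals are broad. We will report a weaker decrease as a partial defect even when extraction is normal.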